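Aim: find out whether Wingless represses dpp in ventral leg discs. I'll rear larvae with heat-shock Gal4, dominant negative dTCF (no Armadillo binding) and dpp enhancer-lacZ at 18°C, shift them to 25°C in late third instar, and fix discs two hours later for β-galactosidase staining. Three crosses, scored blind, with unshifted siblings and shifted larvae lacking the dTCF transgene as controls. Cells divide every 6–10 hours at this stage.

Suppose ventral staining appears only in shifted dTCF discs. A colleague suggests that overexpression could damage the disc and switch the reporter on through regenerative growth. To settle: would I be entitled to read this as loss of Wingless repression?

The key detail is the two-hour interval between the shift and fixation. In that time Gal4 has to drive production of dominant negative dTCF, the protein has to compete with endogenous dTCF at its targets, and enough β-galactosidase has to accumulate to stain. That leaves little time for additional steps.

The colleague's route needs several more. The protein would have to injure cells, the tissue would have to mount a repair response, and the surviving cells would have to proliferate and repattern before making the reporter. With divisions every 6–10 hours, the whole experiment lasts only a fifth to a third of one cell cycle, and regenerative growth takes many hours to days. It would be a reasonable concern after a day of expression, but it cannot account for staining at two hours.

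Earlier damage from leaky expression at 18°C does not rescue the idea. Unshifted siblings have the same genotype and rearing history, and they show no ventral staining. Shifted larvae without the dTCF transgene are also negative, which excludes the temperature change or Gal4 alone. Blind scoring across three crosses covers observer bias and a one-off result.

So yes, I can read this as loss of Wingless repression. The truncated dTCF still binds DNA but cannot recruit Armadillo, so it blocks the transcriptional response to Wingless. The reporter then comes on ventrally, where Wingless signalling is normally high. The speed of the response indicates that existing ventral cells need continuing Wingless input to keep this dpp enhancer off, even in late third instar.

Conclusion to record: Wingless signalling through Armadillo and dTCF represses the dpp enhancer in the ventral leg disc. Whether dTCF does so by binding the enhancer itself is the next question, for footprinting and site-mutant reporters.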